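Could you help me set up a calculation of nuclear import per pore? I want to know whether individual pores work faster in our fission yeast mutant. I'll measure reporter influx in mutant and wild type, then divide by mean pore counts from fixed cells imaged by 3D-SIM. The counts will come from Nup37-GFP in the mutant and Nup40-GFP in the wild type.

A quick division could turn a marker difference into apparently faster or slower pores. Strains with different tagged nucleoporins yield consistently different counts, and that count is your denominator.

Use Nup40-GFP in both genotypes for both measurements. Include wild type in each experiment, and express pore density and influx per pore relative to it. Matching tags still leaves undercounting, so compare density changes with total nuclear fluorescence per surface area before reconstruction. Should the mutant's count fall without its fluorescence, withhold the claim that each pore works faster.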